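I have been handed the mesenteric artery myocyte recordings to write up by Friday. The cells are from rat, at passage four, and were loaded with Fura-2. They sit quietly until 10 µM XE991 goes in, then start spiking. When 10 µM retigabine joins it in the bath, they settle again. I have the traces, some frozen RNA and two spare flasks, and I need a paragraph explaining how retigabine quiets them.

Ordinarily I would call this off-target, but that assumes complete block, which spiking cannot establish. This XE991 dose leaves roughly half the current through Kv7.5-containing channels, and retigabine can push that past baseline. Kv7.4 would hardly recover.

I will run subunit qPCR on the RNA, then clamp cells in vehicle, XE991 and both drugs. If current regained divided by current lost approaches or exceeds one, Kv7 could explain the quieting. If quieting persists with the current nearly abolished, I will look elsewhere. Other labs report mixed results, so I need our own measurement.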